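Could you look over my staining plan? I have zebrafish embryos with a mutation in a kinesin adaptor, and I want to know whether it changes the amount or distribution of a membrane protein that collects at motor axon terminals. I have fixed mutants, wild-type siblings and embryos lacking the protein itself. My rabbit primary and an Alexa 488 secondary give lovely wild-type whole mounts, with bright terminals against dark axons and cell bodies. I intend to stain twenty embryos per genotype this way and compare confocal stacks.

Change the detection before you use those embryos. Your wild-type axons and cell bodies are already dark, so this stain cannot reveal a loss there. Impaired transport may still deliver enough protein to label the terminals, making an affected mutant look normal. Use tyramide amplification to look for the sparse pool.

After the primary incubation, start with these conditions:

1. Wash five times for 30 minutes in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and reblock.
3. Incubate in biotinylated anti-rabbit secondary (1:250) overnight at 4°C, then repeat the washes.
4. Premix avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block, for 20 minutes. Apply for 25 minutes.
5. Wash at least four times for 5 minutes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer.
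7. Stop with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20, and wash repeatedly in it.
8. Mount in antifade and take confocal sections of about 0.8 µm through entire cells.

Try wild type first. Adjust the antibody dilution and development time until the faint pool clearly exceeds background without the reaction plateauing, then develop every genotype identically.

Background will rise too, so confirm that cytoplasmic signal drops in your embryos lacking the protein. Omit the primary from a few others to check for secondary binding and endogenous biotin or peroxidase.

Keep a parallel Alexa 488 set for the terminals, and score each compartment separately. Tyramide is nonlinear and blurs fine puncta, so report stronger or weaker staining without fold changes or vesicle counts. The evidence for this approach is narrow and qualitative, and your paired stains will show whether it helps with this protein.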